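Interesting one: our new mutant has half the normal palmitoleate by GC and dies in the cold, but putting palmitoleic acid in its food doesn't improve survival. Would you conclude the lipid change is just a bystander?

Not yet, because a failed rescue only counts if you restored the lipid. I'd consider these in order:

1. Too little got in. Run GC on washed, supplemented worms first. If levels remain low, try methyl palmitoleate in the food, starting at 50 µM based on agar volume. Free acids mixed in just before seeding can fail where methyl esters rescue, possibly because esters cross membranes better. Alternatively, use plates containing 0.1 to 0.3 mM sodium palmitoleate and 0.1% Tergitol, seeded two days ahead. Either way, feed from L1, since chilled worms barely eat.
2. It was elongated or stored. Look for increased cis-vaccenate, and measure phospholipids separately.
3. The defect is broader. Check saturated fats and PUFAs in your existing traces, then try oleate or whichever is depleted.

If phospholipid palmitoleate recovers and they still die, even under a milder cold challenge, the shortage alone doesn't explain it. Normal survival after lowering palmitoleate independently, with a fat-5 mutant, would make the bystander case convincing.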